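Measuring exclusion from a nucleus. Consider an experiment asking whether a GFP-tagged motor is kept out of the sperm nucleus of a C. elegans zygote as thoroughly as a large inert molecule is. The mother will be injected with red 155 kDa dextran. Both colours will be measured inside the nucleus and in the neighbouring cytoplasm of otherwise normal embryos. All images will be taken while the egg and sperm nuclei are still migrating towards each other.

The customary approach treats dextran as a passive standard, which fails in early C. elegans embryos after nuclear envelope breakdown. Dextran then collects in the spindle region, and dividing by it understates a protein's enrichment.

Migrating nuclei, however, still have intact envelopes, and there is no mitotic spindle yet. Large dextran is a sound standard for exclusion at this stage. Subtract background and divide nuclear by cytoplasmic intensity in each colour. If the motor's ratio is as low as the dextran's, score the motor as excluded.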